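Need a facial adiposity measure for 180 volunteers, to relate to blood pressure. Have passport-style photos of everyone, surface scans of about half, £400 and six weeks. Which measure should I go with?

Use rated facial adiposity from the photographs. It covers all 180 volunteers, tracks BMI reasonably well and has been linked to blood pressure before.

Align the photos on the pupils, mask hair and clothing, and have about 30 people rate every face in random order from 1 (very underweight) to 7 (very overweight). That takes roughly 15 minutes each and should cost £100 to £150 on Prolific, including fees. Show a few faces spanning the range first, check inter-rater reliability (expect around 0.9 for the mean), and use each face's average. Confirm that your consent covers showing photos online, and otherwise use local raters.

The alternatives suit narrower purposes:

- Perimeter-to-area and cheek-to-jaw width ratios are free and best if raters cannot see the photos, but track BMI less closely and are sensitive to head tilt.
- Scan-based shape scores are better for asking where the fat sits, but keep them secondary. With 90 people you have 80% power for a correlation of about 0.29, against 0.21 with 180.

Allow a week for preparation and another for ratings, leaving plenty for analysis. Adjust for age and sex, and account for blood pressure medication. If you have BMI, add it in a second model to see whether the face tells you anything extra.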